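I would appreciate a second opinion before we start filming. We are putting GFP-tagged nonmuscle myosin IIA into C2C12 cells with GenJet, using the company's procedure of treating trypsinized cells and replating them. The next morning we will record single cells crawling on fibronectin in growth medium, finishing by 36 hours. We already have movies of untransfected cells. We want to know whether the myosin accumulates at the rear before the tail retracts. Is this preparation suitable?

Yes, keep the company's procedure. Suspension transfection with GenJet becomes a poor choice when C2C12 cells have to fuse afterward, since it impairs differentiation and gives little expression in myotubes. Such experiments call for transfecting an attached layer at about 95% confluence and lowering the serum a few hours later. You are filming individual myoblasts in growth medium, so your measurement never depends on that step.

Prepare the complexes in serum-free medium and treat the trypsinized cells using the amounts and times on the product sheet. Replate them on fibronectin in warm growth medium, sparsely enough that they have room to crawl. Prepare a dish with a GFP-only plasmid alongside them.

In the morning, choose well-spread cells with modest fluorescence, because heavy overexpression can change myosin behavior. Keep illumination low and acquisition settings constant. Compare their movement with your untransfected movies, then measure rear fluorescence over time relative to the start of each retraction. The GFP-only cells will help you distinguish myosin accumulation from simple thickening of the tail.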